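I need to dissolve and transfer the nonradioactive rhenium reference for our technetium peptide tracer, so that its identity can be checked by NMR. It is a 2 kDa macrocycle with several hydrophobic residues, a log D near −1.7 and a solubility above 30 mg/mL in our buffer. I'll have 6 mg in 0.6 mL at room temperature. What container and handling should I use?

Incomplete dissolution would be the obvious worry, but 10 mg/mL is comfortably below the solubility limit.

A molecule with oily patches will be touching a wall, and walls can gather solutes by weak, repeated contacts. In a 5 μg radiolabeling, ordinary glass can keep over 80% of such a peptide despite its negative log D, which is the reason for silanized vials and modest carrier there.

Serious depletion, though, requires the surface's capacity to be comparable to the amount present. A small, smooth vial holds micrograms, and I have 6,000 μg. Even losing 20 μg would remove only about a third of one percent. I'll dissolve the reference in a clean, ordinary glass vial, pipette it into a standard NMR tube and record the spectrum.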